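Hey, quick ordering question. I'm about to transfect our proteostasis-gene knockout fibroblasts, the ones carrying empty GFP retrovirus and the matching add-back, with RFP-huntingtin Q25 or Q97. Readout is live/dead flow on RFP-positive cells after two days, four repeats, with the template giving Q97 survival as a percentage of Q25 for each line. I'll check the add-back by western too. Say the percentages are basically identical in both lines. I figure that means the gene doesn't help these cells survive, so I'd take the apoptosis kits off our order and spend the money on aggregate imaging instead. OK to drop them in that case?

It depends on what the template divides away. Expressing Q97 as a percentage of Q25 treats Q25 as a harmless baseline that both lines tolerate equally. But those cells have also been transfected and made to overproduce a foreign protein, and a proteostasis knockout is just the sort of cell that might struggle with that. Suppose, purely for illustration, that the add-back survives at 80% with Q25 and 60% with Q97, while the knockout survives at 40% and 30%. Your template gives 75% for both, even though the gene doubles survival.

The other explanations bother me less. Empty GFP virus controls reasonably for transduction, the western will catch an add-back that is not expressed, and four repeats should reveal a large difference. Two days could be early for Q97 toxicity, but you would notice because both percentages would sit near 100. Dead cells can detach or lose RFP, which may understate killing, though even perfect recovery would leave the division problem intact.

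So I am confident that matching percentages would only suggest that the gene gives no extra protection against the expanded repeat at that time point. Whether it supports survival under both constructs would remain open. I cannot tell you that it does, but it is plausible enough for this kind of gene that I would not cancel on the template output.

Happily, you will already have the numbers to check. Compare the unnormalised live percentages between lines for Q25 and Q97 separately, and include an untransfected well of each line so you can tell baseline fragility from sensitivity to transfection and expression. If the knockout does worse with both constructs, keep the apoptosis kits, because you have a survival phenotype to explain. If the raw values match too, go ahead and move the money to aggregate imaging.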